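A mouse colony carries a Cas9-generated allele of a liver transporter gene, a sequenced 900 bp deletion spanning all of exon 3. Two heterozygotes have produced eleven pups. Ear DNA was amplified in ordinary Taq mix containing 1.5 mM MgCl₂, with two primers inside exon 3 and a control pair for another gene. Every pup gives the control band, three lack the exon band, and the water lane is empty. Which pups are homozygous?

A band requires both primers to bind and extend. With a tiny indel, a wild-type primer can still bind imperfectly, and Taq may extend it. Such alleles call for testing hotter annealing and roughly 0.8–1.0 mM MgCl₂ on known mutants, since labs differ on what suffices.

Here, the deletion removes both binding sites, leaving nothing to misprime on. An exon band therefore indicates a wild-type allele, and the control band shows that the DNA amplifies. Read the gel as usual: the three pups lacking the exon band are homozygous for the deletion.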